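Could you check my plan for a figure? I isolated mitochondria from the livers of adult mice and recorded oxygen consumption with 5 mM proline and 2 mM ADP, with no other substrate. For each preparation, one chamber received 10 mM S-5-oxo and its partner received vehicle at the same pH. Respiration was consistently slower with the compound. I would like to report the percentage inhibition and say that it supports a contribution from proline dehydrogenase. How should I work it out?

Your reading is sound, and the ordinary paired comparison will do. S-5-oxo misleads when a lack of response is taken to mean that proline dehydrogenase is uninvolved. That happens with mouse kidney mitochondria, whose respiration barely responds to 10 mM S-5-oxo even though another inhibitor of the enzyme, tetrahydro-2-furoic acid, suppresses it. Your mitochondria come from mouse liver, where S-5-oxo works at these concentrations, and you have a decrease to interpret. Go ahead with the data you have.

1. Take the oxygen consumption rate from a steady stretch of each trace, using the same time window for both chambers.
2. Correct for instrument background and divide by the amount of mitochondrial protein.
3. For each pair, calculate percentage inhibition as 100 × (1 − treated rate / vehicle rate).
4. Plot one value per independent preparation, together with the mean and its confidence interval.

Give the tissue and both concentrations in the legend. You can then write that S-5-oxo inhibited proline-supported respiration, consistent with a contribution from proline dehydrogenase.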